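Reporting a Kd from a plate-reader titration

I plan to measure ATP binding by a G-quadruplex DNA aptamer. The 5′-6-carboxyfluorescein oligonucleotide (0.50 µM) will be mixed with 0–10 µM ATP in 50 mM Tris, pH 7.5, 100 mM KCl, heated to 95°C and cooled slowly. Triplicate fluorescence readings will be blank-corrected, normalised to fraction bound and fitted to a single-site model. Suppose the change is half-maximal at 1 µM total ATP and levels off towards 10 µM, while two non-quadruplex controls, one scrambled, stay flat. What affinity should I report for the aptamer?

If I follow one strand, it melts at 95°C, then folds around potassium while cooling, with ample time to bind ATP. ATP shares that heating, but brief exposure without added magnesium should hydrolyse too little to matter.

As the strand binds, it depletes the free ATP. At half saturation, 0.25 µM is bound, leaving 0.75 µM free. A simple hyperbola against total ATP would therefore overestimate Kd by about a third.

The strand also folds with fluorescein attached. That aromatic, charged dye could contact a terminal quartet, a likely docking surface for adenine, and either obstruct or contribute to the site. The fluorescence change suggests that its surroundings change on binding, though it doesn't prove interference. Only about 0.4 kcal/mol would shift Kd twofold, which is plausible for such a contact. The flat controls argue against ATP simply quenching the dye, but neither tests a dye beside a quadruplex.

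I would fit the quadratic binding equation and report an apparent Kd of about 0.75 µM for the 5′-fluorescein construct in this buffer, assuming 1:1 binding and fully active DNA. Assigning that value to the unmodified aptamer needs a test, such as competition with unlabelled strand.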